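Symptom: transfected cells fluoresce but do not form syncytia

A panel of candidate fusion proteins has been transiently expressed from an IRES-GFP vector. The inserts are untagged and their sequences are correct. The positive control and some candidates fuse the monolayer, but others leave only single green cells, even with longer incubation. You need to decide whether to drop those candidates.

**Possible cause:** The downstream cassette can mask weak activity, perhaps by lowering expression of the upstream protein. Neither independently translated GFP nor a strong positive control rules this out. How often it happens across protein families is unknown, so check each negative.

**Remedy:** Reclone the candidate untagged and alone on its transcript, using one backbone for all comparisons. Make the activity call from this plasmid. Do this before tagging the reporter construct, because a tag leaves the cassette in place and may further reduce fusion.

Test both formats at matched times, such as 18 and 48 hours, including a readily transfected line such as 293T or Cos7. Each line needs empty vector and a working positive control. Monitor transfection with GFP in separate wells, and stain nuclei and F-actin to score syncytium number and size.

**Interpretation:** Keep any candidate that reproducibly fuses without the cassette, and describe its detection as construct-dependent. If both formats fail, record no detectable fusion under the conditions tested, then check whether the protein is made and reaches the surface.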